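A fifth of a kilogram of sugar goes into each litre of the buffer used to introduce DNA into wall-free Ilyonectria fungi. It is there to protect the fragile cells. Yet mannitol permits DNA transfer where sorbitol nearly abolishes it, for unknown reasons, so a failure could easily be blamed on the DNA.

The general point is that a bulk ingredient can produce an effect that gets credited to the thing under test.

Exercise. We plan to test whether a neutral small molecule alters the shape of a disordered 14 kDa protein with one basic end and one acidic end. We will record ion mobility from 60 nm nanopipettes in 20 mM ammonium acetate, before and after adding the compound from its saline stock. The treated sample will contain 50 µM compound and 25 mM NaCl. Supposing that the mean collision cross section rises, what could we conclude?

Solution. We could conclude only that something in the addition expands the protein. The compound arrives with five hundred times as much salt, which is as easily overlooked as the fungal sugar. Unlike the sugar, salt acts by a known route, screening the attraction that draws the chain's ends together. An inactive compound could therefore be reported as opening the protein.

For such a chain, increased ionic strength alone yields extended, more highly charged ions, and this outweighs any compaction by sodium adducts. Moving the compound into concentrated ammonium acetate would not cure the problem, since that screens too. Prepare a salt-free stock and keep both samples at 20 mM ammonium acetate, where compact conformers are enriched. If the saline stock must be used, give the control the same 25 mM NaCl and credit the compound only with the difference.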